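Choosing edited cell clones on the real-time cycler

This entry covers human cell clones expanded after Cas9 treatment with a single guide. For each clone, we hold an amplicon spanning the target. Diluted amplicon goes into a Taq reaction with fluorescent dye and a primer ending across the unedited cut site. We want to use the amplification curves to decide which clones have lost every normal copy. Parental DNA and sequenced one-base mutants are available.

Small indels can still produce amplification curves at 1.5 mM MgCl₂, because Taq extends imperfectly paired primers.

1. Run parental and mutant controls across annealing temperatures, including Tm +4 °C. Heat can suffice at 16–30 cycles, but success varies between laboratories, so verify it.
2. Also titrate MgCl₂ finely in magnesium-free buffer. A narrow range near 0.8–1.0 mM can suppress indels for 40–45 cycles.
3. Confirm that mutants stay flat while 1% parental template amplifies, since excessive stringency hides normal copies.
4. Screen under those conditions and sequence negative clones, because in-frame edits may function.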